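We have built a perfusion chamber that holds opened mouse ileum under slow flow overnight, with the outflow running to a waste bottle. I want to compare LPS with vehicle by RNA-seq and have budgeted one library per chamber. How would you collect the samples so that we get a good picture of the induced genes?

Normally you would sequence the mounted tissue alone, but that misses detached villi, which may contain the whole detectable response and are heading for your waste bottle. Budget two libraries per chamber. Catch the outflow on ice, add the chamber fluid and rinses, and pellet the fragments, trying 500 × g for five minutes at 4 °C. Lyse pellet and tissue separately without delay. Recovery under flow is unvalidated, so first check for villi and intact RNA. Pair chambers by mouse and Peyer's patch status, because villi from patch-bearing tissue can respond more.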